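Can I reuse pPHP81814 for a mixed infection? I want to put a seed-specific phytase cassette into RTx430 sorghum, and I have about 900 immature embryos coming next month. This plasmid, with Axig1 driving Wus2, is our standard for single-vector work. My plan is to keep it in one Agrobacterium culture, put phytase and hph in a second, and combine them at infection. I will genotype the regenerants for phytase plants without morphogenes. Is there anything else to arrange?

Yes, get pGL190 before you commit those embryos. A morphogene vector can transform sorghum by itself and still give no trait plants when it has to help a separate culture. The evidence is thin, but it concerns your very vector and genotype. With pGL190, where PLTP drives both Wus2 and Bbm, you do get morphogene-free trait plants.

If you would like to keep your plasmid, divide one embryo batch between the two helpers. Mix nine parts phytase culture with one part helper, both at OD550 0.7, and also run each culture alone as a control. Test the regenerants by PCR for phytase, hph and Bbm, and discard escapes and morphogene carriers. Use adaptor-ligation PCR, with a wild-type control, to tell apart plants from the same embryo. Then compare independent events per 100 embryos.

Keep your plasmid if it does equally well, and switch if only pGL190 works. If both fail, examine delivery, selection, the embryos and the phytase cassette. I would plan the big run around pGL190 and save pPHP81814 for single-vector work with excision.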